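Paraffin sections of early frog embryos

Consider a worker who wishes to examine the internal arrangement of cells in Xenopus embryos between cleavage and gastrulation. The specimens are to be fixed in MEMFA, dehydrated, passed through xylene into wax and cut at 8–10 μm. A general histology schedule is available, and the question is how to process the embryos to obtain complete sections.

Clear these embryos for 12–16 hours in pure xylene. General schedules keep this step brief for fear of brittle tissue, but accumulated bench practice indicates that early Xenopus embryos cut better after the longer soak. Their abundant yolk is only a possible explanation.

Precede the xylene with an hour each of absolute ethanol and absolute isopropanol, and follow it with an hour in wax at 65°C. When embryos can be spared, first compare overnight and usual clearing within one batch, counting intact sections blind. When they cannot, and are unlabelled or carry biotin-dextran, use the overnight schedule directly.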